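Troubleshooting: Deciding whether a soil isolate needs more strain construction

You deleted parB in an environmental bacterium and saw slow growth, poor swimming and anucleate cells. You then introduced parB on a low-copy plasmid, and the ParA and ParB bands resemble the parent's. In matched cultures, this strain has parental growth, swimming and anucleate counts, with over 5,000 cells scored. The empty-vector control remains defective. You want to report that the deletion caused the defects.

A blot reports average protein abundance, so rescue must be judged from the traits themselves. Trouble arises when an added copy gives convincing bands but leaves segregation or motility defective, as can happen with P. aeruginosa parB. Restoring the native locus is then the proper test.

Your plasmid has corrected every affected trait, including segregation, so this expression arrangement evidently works in your isolate. Accept the complementation in the usual way. Report counts with confidence intervals, show the empty-vector control, and conclude that losing parB caused the defects.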